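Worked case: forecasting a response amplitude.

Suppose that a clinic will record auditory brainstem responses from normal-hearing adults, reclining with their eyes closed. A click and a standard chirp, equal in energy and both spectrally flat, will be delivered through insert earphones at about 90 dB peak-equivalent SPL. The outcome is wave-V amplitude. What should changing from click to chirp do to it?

The change staggers components that formerly arrived together. Where several components drive the same site, this may cost amplitude, and it probably costs more as the intruding component grows stronger. In a loud chirp, low frequencies spread to the cochlear base out of step with its own frequencies. This is the likely reason that basal responses shrink, and that pink chirps give less benefit than white, even for wave V.

A large loss needs that low-frequency emphasis, and the clinic's spectrum is flat. The higher bands should lose only about 5%, while the lowest gains roughly 40% and the bands are brought into line. The ordinary expectation holds. Predict a substantially larger wave V, use the standard chirp unchanged, and report 100 × (chirp − click)/click.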